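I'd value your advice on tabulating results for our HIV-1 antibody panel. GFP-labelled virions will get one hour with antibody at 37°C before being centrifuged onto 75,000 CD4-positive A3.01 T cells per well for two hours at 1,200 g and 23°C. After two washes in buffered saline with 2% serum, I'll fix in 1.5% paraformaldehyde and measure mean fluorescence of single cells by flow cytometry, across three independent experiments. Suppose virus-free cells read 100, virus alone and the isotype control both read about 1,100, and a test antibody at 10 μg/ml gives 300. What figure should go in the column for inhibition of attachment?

Fluorescence above the cells' own background tracks how much virus remains bound, and at 23°C there is little fusion, so you're measuring attachment. Virus alone contributes 1,100 minus 100, or 1,000 units, and with your antibody that falls to 200.

Could spinning make virions stick regardless of CD4 and mask inhibition? That would set a floor the antibody couldn't get below, but you've already reached 200, so any such floor is at most a fifth of the signal. Those virions would still count as attached for this column anyway. The isotype matches virus alone, so the reduction is specific to your antibody.

That gives 100 × (1 − 200/1,000), so enter 80% inhibition at 10 μg/ml.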